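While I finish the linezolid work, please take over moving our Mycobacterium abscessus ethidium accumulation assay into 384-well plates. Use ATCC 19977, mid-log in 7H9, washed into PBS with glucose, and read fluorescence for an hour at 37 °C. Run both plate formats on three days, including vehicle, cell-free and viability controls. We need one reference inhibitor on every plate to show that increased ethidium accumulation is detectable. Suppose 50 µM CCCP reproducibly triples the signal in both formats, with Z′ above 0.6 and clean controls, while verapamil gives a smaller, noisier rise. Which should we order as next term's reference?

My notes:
The reference has one job, which is to show on each plate that we can detect increased ethidium accumulation. CCCP gives a threefold rise with Z′ above 0.6 in both formats, so I need a concrete reason before preferring something weaker.

Its mechanism is the obvious objection. CCCP collapses the proton motive force, so it says nothing about a particular pump and disturbs much besides efflux. That would matter if we were claiming specific inhibition, or using it to explain linezolid susceptibility, but we are claiming neither. Verapamil also affects mycobacterial membrane energetics, so its noisier response would hardly buy us a cleaner interpretation.

Could the rise be an artefact? Dead cells take up ethidium, and CCCP is coloured, so both killing and optical interference deserve a thought at 50 µM. The viability and cell-free controls address exactly those possibilities, and they are clean. With glucose present, vehicle-treated cells have energy to export dye, and greater accumulation on de-energising them is what I would expect.

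Then there is the organism in a smaller well. M. abscessus can clump and settle, and an hour at 37 °C allows some evaporation at plate edges. Conditions borrowed from other mycobacteria need not transfer either. But these results would come from our own strain, buffer and plates over three days. Serious settling or evaporation should have widened the scatter or separated the two formats, and neither shows up. Verapamil's popularity in tuberculosis work gives me no reason to override its poorer showing here.

On those results, I'll order CCCP and use it at 50 µM on every plate next term. I have very little doubt that it is the right reference for this purpose, and the comparison already planned is enough to settle the order.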